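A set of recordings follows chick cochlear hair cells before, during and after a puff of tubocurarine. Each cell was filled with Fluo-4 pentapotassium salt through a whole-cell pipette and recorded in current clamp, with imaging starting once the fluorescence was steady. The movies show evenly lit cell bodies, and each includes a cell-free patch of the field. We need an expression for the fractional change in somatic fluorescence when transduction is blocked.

Outline the whole soma and average its intensity, F. Each reading is cytosolic signal plus background B, taken from the cell-free patch. Block scales the cytosolic part by r, so

r = (F_during − B)/(F_before − B),

and the fractional decrease is 1 − r.

With AM-ester loading, dye apparently trapped in apical organelles adds an unresponsive term, which forces you to measure only the lower half of the cell. These cells received the membrane-impermeant salt by pipette and filled evenly, so that term drops out. The ordinary whole-soma ratio is appropriate.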